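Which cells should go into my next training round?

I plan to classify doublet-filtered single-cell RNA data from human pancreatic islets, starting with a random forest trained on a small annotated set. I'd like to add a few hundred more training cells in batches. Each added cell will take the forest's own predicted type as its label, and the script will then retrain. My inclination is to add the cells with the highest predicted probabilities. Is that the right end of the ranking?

Yes, use the confident end.

The ranking needs different handling when an annotator supplies a few hundred reliable labels for cleaned data. In that job, settling for the 75th percentile of uncertainty consistently gives a worse classifier than random selection, and you should start from marker-selected cells and then label the most uncertain ones. The annotator can tell the model something it doesn't know.

Your added labels come from the forest itself. Its uncertain predictions are more often wrong, so selecting those cells would feed more mistakes back into training. Your inclination fits the job, and you can proceed like this:

1. Keep the doublet filtering, and check that the annotated set includes every type you expect. The forest cannot predict a class it has never seen.
2. Set aside a random sample of cells with trusted labels for evaluation. Keep these out of every training round.
3. Center and scale the log expression, calculate the first 20 principal components, and fit the forest to the annotated training cells.
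4. Predict class probabilities for the unlabeled cells, and record each cell's most likely type and its maximum probability.
5. Add a small batch with the highest maximum probabilities, using the predicted types as labels. Record which labels came from the model, and leave the original annotations unchanged.
6. Refit and repeat until you have added the planned number. Watch the counts per type, since an abundant, easy type can fill whole batches.
7. Compare the original and final forests on the held-out cells using balanced accuracy, which is the average of the recall for each type.

Run your script with the most confident cells, and keep the expanded model if it improves on the original.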